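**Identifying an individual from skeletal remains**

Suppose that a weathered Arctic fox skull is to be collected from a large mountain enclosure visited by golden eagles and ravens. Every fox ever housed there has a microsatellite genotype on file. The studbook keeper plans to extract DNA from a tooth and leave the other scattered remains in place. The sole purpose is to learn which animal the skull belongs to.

The question determines how much of a carcass must be examined. For cause of death, a skull is insufficient: golden eagles kill some captive Arctic foxes without puncturing it, leaving wounds on the neck and shoulders. That inquiry calls for skinning those parts and searching the mouth for feathers, which offer a hint but no proof.

Here only identity is wanted, and the manner of death cannot alter a genotype. Clean a tooth, extract its DNA alongside a blank, genotype it in replicate, and match the consensus profile against the records.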